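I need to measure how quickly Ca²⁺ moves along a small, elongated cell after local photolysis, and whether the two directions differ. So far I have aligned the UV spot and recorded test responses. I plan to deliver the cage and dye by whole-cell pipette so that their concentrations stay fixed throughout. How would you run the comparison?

Use intact cells loaded with AM esters, even though you lose control of concentrations. Whole-cell loading can slow spread severalfold and create a false asymmetry, probably because the pipette keeps replenishing Ca²⁺-binding cage. Incubate with 20 µM each of NP-EGTA AM and Fluo-4 AM in DMEM containing 250 µM sulfinpyrazone for 40 minutes at 37°C. Rinse three times in L-15, then promptly flash one end without patching. Fit distance against half-rise time to obtain speed, and compare directions using similarly sized responses from the same loading batch.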